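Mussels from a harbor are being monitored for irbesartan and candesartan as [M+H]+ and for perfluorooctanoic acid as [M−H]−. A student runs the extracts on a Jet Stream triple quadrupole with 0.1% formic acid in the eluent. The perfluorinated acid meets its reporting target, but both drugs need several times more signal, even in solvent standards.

**What should the student change first?**

Substitute 1 mM ammonium fluoride for formic acid, which can sacrifice roughly nine tenths of sartan response on this source.

**Will all three analytes benefit equally?**

No. Most sartans can gain about tenfold, whereas perfluorinated acids change by tens of percent. The drugs therefore determine the choice.

**How is the gain verified?**

Inject 2 µL replicates at 5 ng/mL with each additive, flushing between additives and using wide windows. Divide each mean fluoride area by its formic acid counterpart. Checking matters because the estimate reflects one laboratory's experience.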